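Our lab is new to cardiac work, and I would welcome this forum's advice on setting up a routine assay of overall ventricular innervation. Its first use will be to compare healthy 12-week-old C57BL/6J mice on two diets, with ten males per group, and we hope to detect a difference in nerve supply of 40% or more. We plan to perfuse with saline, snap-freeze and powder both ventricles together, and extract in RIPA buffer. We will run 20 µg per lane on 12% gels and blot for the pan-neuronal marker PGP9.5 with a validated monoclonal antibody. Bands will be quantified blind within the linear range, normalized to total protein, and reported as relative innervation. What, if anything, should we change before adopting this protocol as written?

We want band intensity to stand for nerve supply, so let's consider what else could set it.

Powdering both ventricles together removes regional sampling bias, and PGP9.5 is largely soluble, so RIPA should recover it. Most cardiac neuronal cell bodies lie around the atria, which we are leaving out. Total protein is a sensible denominator, provided we read the result as density, since a larger heart could dilute an unchanged nerve supply.

Numbers look adequate too. If we assume 25% variation between mice, the standard error of the difference is 25% × √(2/10), or about 11%, comfortably below our 40% target.

Detection needs more thought. PGP9.5 runs at about 25 kDa, alongside immunoglobulin light chain. If our monoclonal is from mouse, the secondary could also detect the animal's own antibodies. Saline perfusion removes most blood, but interstitial immunoglobulin can remain, and nerves contribute so little ventricular protein that modest background could matter.

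That scarcity raises a larger concern. PGP9.5 is the enzyme UCHL1, which non-neuronal cells can also express. Using healthy mice argues against the strong induction seen in injured myocardium, but even low expression across abundant cells could rival the signal from sparse axons, and diet might alter it. Antibody validation cannot settle this, because the protein would be genuine. If nerves supplied half the band, a 40% loss would appear as 0.5 × 40% = 20%, which we could easily miss. We don't know the real fraction, and homogenising destroys the spatial information that would tell us.

We should keep the workflow, but make adoption conditional on two checks. First, we run a blot without primary antibody to exclude light-chain background. Second, we blot a few hearts after chemical sympathectomy with 6-hydroxydopamine, alongside vehicle controls, confirming denervation by loss of tyrosine hydroxylase. Since most ventricular fibres are sympathetic, a band that reports innervation should fall steeply.

We can be fairly confident of some fall, but much less sure that it will be large enough. If most of the band persists, we should measure nerve fibre density in sections instead.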